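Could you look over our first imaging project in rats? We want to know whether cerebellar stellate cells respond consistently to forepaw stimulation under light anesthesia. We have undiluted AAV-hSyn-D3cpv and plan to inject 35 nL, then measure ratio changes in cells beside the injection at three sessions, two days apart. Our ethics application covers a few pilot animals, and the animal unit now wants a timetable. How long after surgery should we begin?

Most people would wait three weeks and then look for bright cells, but that could miss the whole usable period. In mice, interneurons near this injection are bright by days 3–4 and may last only until about day 6, or day 12 with mannitol. Their axons bleb, and death follows within two to four days. The evidence is limited even in mice, so your rat pilot must set the final dates.

1. Ask your veterinarian about mannitol. The mouse regimen is a 15% solution at 30 mL/kg intraperitoneally, 15 minutes before the virus, and its suitability for rats needs checking. The mouse timings also assume a window implanted 24 hours later.
2. Count injection as day 0, and pencil in a deadline of day 10 with mannitol or day 5 without it.
3. Pilot your actual batch, dose and surgery. From day 3, take stacks of the same cells every two to three days, looking for beaded basket axons, swollen somata and missing cells. Reset the deadline to two to three days before the first change.
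4. Work backward using latest start = deadline − (sessions − 1) × spacing. Your series spans four days, so a day 10 deadline means starting by day 6. A day 5 deadline cannot accommodate it, and you would need fewer or closer sessions.
5. Complete handling before surgery, allow about three days of recovery and map cells on days 3–4 if the rat is well. Provisionally reserve days 5, 7 and 9.
6. Repeat the stacks at each session and around day 12, and flag recordings made shortly before damage. Inspect unimaged fields too, since damage there argues against your laser being the cause.

Moderate brightness and normal resting calcium do not establish health. Rats may give you longer, but book later dates only once your pilot shows that the cells survive.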